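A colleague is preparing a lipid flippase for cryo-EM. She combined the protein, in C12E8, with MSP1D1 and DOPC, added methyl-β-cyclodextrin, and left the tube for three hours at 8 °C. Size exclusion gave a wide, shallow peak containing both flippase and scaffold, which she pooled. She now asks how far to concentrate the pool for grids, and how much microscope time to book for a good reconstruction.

Remake the discs with a 15-minute assembly at 30 °C before concentrating anything or booking time. A reconstruction benefits from uniform particles, and concentrating a mixed pool will not make it uniform. With cyclodextrin, cool assembly gives fewer well-formed discs even though DOPC is fluid, probably because lipid exchange lags behind detergent capture. Extra hours are not a dependable remedy.

1. Total the detergent, including the lipid stock's share. Concentrators retain C12E8, so 0.02% concentrated tenfold is about 0.2%. Multiplying the percentage by 18.6 gives about 3.7 mM, before dilution into the mixture.
2. Use glycerol-free buffer and about eight MSP1D1 per flippase, approaching sixteen at 0.5–1% detergent. Extra scaffold helps yield more than extra cyclodextrin does, though it adds empty discs.
3. Titrate DOPC upward from zero in 100 µl trials, giving each 10 minutes at 30 °C. The protein may already carry enough lipid.
4. Prewarm the full mixture for 5 minutes at 30 °C, so that it is warm when the detergent leaves.
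5. Add one mole of cyclodextrin per mole of detergent all at once, mix immediately, and hold at 30 °C for 15 minutes.
6. Centrifuge at 100,000 × g for 20 minutes at 4 °C, then run size exclusion cold without detergent.
7. Look for a taller, narrower peak at 280 nm, with flippase and scaffold together ahead of the empty discs.
8. Resolubilise a sample with detergent and substrate, and compare turnover per enzyme with the starting stock. If it has fallen, use the lowest temperature that preserves activity and still gives a sharp peak.

The temperature effect is known from empty discs, so its size for her protein is uncertain. Overlaying the old and new traces will help her judge it. She can then screen grid concentrations from the new peak and book time according to the particles she sees.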